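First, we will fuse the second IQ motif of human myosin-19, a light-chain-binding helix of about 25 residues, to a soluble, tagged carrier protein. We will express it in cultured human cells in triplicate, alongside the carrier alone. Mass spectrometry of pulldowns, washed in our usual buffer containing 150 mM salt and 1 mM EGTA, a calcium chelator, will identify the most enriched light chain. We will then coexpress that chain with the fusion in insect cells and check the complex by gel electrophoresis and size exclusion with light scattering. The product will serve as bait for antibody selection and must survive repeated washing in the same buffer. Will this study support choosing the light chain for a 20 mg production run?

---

The light chain will be selected in a pulldown and then used in a washed bait, so would it face different chemistry in the two settings? Calcium can change how calmodulin and related chains bind IQ motifs. Here, though, both sets of washes use 150 mM salt and 1 mM EGTA. A chain that needs calcium or falls off rapidly would tend to be lost during discovery, which is the selection this product needs.

Could an isolated motif choose a different partner from the one it holds in intact myosin-19? It could, because neighbouring motifs and light chains can influence binding. That would matter for a claim about the native myosin. But the stated product is the same fusion used in the screen, so the relevant partner is one that binds this helix without its neighbours.

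Might the most enriched chain simply be abundant, or bound to only a small share of the bait? The carrier-only samples account for binding to the tag, carrier and beads, and triplicates show whether the enrichment is reproducible. Enrichment alone does not establish occupancy, but the decision does not rest on it alone. A light chain adds roughly 17 to 20 kDa, so the gel and light scattering together should distinguish a loaded complex from mostly bare or aggregated fusion. Size exclusion also separates the complex from free chain over many minutes, adding evidence of stability to its survival through the pulldown washes.

Would moving to insect cells change the complex? Their own calmodulin could compete, but the chosen chain will be overexpressed, and IQ binding generally needs no modification specific to human cells. The complex is also checked after insect expression, so poor assembly should be apparent before scaling up.

I am reasonably confident that this study will support choosing the light chain for the 20 mg run. It tests the actual construct in the buffer it must tolerate, and I would proceed as described.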